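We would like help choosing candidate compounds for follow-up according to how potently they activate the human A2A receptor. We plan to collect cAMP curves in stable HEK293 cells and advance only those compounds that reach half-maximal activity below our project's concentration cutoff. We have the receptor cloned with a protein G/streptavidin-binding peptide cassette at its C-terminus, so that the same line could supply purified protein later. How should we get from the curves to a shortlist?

The cassette on the receptor's tail could make good compounds miss your cutoff. In stable HEK293 lines, this construct needs roughly 20 to 30 times more CGS21680 for half-maximal cAMP than the N-terminally tagged version. It still binds antagonist tightly and reaches a comparable maximum, so routine validation won't alert you. Rebuild it with two protein G domains, a TEV site and the streptavidin-binding peptide, in that order, before full-length A2A, without adding a signal peptide. Collect full curves in that line, and apply your cutoff to those values.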